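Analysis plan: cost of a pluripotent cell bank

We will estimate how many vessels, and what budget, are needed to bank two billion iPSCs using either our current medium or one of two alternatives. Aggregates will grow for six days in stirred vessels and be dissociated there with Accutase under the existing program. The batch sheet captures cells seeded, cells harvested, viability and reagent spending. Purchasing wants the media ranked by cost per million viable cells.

Harvested yield combines growth with recovery, so we will separate them before costing. In an unfamiliar medium, stirred digestion can destroy half the cells while the survivors read above 80% viable. The batch sheet would misattribute that loss to weak growth.

1. Before each harvest, we will take 3 mL of evenly suspended culture and record the volume left.
2. The pelleted sample will receive 1 mL Accutase at 37°C for 20 minutes, matching the vessel's exposure, with occasional flicking and trituration only at the end. The mean of three counts, divided by three, gives culture density.
3. Recovery (%) will be 100 × total harvested cells / (culture density × remaining volume). Replicates in the current medium will set the acceptance limit.
4. We will report growth, recovery and cost per cell actually harvested side by side.

A medium with low recovery will be listed as needing harvest development, with shear as the suspected cause. We will budget no savings from gentler harvesting until we have shown that it works. Because growth can fade after poor harvests, vessel projections will require stable recovery, expansion and morphology over three consecutive passages.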